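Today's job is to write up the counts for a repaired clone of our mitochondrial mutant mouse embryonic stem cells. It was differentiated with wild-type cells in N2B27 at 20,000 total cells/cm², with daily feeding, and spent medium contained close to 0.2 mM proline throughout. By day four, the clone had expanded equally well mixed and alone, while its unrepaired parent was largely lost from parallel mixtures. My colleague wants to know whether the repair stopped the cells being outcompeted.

Survival would be misleading if the wells had been crowded and short of proline, since defective cells then retain the stress response that keeps them alive. That crowding effect varies between labs and is worth checking in one's own cultures. Here, though, the wells were sparse, proline stayed available, and the parent was removed, so competition was working. I can take the counts at face value. I will calculate the usual 1 − (mixed expansion / solo expansion), give the variation between replicates, and report no detectable elimination of the repaired clone.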